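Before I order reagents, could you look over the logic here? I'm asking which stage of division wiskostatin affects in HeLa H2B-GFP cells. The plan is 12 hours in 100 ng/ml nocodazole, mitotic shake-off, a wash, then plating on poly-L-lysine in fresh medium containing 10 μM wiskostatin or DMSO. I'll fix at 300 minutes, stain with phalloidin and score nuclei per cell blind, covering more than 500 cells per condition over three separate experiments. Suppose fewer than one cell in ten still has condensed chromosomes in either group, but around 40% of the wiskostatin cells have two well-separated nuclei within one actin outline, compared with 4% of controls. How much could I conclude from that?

I start with what nocodazole shake-off relies on: adherent cells that round up in mitosis, hold a checkpoint arrest and rebuild their spindles after washing. HeLa is a classic line for this method and has those properties. Five hours is also ample for released cells to divide and spread.

Could the arrest sensitise them to wiskostatin? Prolonged nocodazole can cause segregation errors, but the controls share that history and give only 4% binucleates. For an interaction to explain the result, it would have to create most of a 36-point excess after a reversible drug has been washed away. Persistent spindle failure should leave arrested cells, or single or fragmented nuclei after slippage. Two well-separated nuclei instead suggest that the spindle worked, so I think this explanation is unlikely.

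I also wonder whether neighbouring daughters could look like one cell. Phalloidin normally reveals the cortex between them, and the controls suggest that this error is small. Wiskostatin would have to obscure that boundary in about a third of scored cells, which seems less likely than true binucleation.

I would conclude that 10 μM wiskostatin makes cytokinesis fail in a substantial fraction of these cells, while chromosome separation and mitotic exit are largely completed by 300 minutes. The plan is sound for that question. The endpoint cannot exclude a transient earlier delay or distinguish failed furrowing from later regression, which would need live imaging. I also wouldn't attribute the effect to N-WASP from this inhibitor alone.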